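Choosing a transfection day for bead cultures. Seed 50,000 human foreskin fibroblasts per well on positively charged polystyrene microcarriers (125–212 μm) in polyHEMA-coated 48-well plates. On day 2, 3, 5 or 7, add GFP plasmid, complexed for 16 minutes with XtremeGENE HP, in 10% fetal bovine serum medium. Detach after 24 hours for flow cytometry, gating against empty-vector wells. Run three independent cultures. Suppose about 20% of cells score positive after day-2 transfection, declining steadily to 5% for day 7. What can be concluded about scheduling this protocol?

Day 2 is the best of the tested days for transfecting the largest fraction of cells. It gives about four times the positive fraction of day 7, and a steady decline reproduced across three cultures is a sound basis for scheduling.

The likely reason is that fibroblasts divide less as the beads fill, and plasmid enters the nucleus most easily during mitosis. Older cultures also accumulate matrix and form clumps that restrict access. A further possibility is that the same dose is simply being shared among more cells. That would affect the explanation, but it would not change the choice of day, because rising cell number is part of what waiting does in this protocol. Every group has the same complexing time, serum level and 24-hour expression period, with empty-vector wells to set the gate, so the comparison is fair.

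Transfect on day 2 and harvest on day 3, expecting roughly one cell in five to be positive. Delaying will cost efficiency, while days earlier than day 2 remain untested.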